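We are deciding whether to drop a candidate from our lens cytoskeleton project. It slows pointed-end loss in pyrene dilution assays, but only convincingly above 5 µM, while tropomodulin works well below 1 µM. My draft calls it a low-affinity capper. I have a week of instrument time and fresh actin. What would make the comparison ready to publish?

Spend that week on pointed-end growth, starting at nanomolar doses. Keeping monomers off an end and holding subunits on it are separate activities, and the first can take around a hundredfold less protein. Your ranking could flip.

Prepare a threefold series from 1 nM to about 20 µM for both proteins. Incubate each dose with seeds (0.8 µM F-actin, 8 nM capping protein), then add 2 µM actin monomers, 8% pyrene-labeled, in polymerization buffer. Divide the initial slopes by the slope without inhibitor. Fit these ratios to r = 1 − A·c/(K + c), with dose c, maximal inhibition A, and midpoint K. Fit your normalized dilution rates separately.

Use single-filament microscopy to verify normal barbed-end growth, test monomer binding by sedimentation velocity, and check whether high doses nucleate filaments.

Publish the growth midpoint as an apparent Kd, pending direct binding data, and the dilution midpoint as an IC50. Only one protein family supports such a large split, so your candidate may still prove weak at both jobs.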